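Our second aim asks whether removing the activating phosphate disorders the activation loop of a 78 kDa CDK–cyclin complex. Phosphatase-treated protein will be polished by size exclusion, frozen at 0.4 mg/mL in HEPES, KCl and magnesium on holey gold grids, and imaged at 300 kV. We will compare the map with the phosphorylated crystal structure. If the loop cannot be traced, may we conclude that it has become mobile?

Review: This aim draws its conclusion from a lack of detail, while leaving it to chance whether the particles are seen from enough directions. Particles in a thin film can nearly all lie the same way, probably because one face adheres to the air–water interface. Information along the viewing axis is then poorly measured, and even rigid features blur together.

Small CDK–cyclin complexes in plain buffer can show this to an extreme degree, and a clean size-exclusion peak does not predict it. An ordered loop could become untraceable, and the applicants would credit dephosphorylation with a defect of sampling. The crystal structure cannot control for that.

Orientation should be corrected in the sample, since tilting restores only part of the coverage. In the first session, freeze aliquots with and without 200 µM of the 21-residue, lysine-rich cryo-EM additive peptide that resembles the cyclin B1 amino terminus. It can allow maps near 2.3 Å at the proposed protein concentration, although the evidence comes from one laboratory. Screen at least 500 movies, refine in 3D, and compare angular distributions and directional resolution. Check that no density near the loop could be additive. Collect fully, and interpret a missing loop, only when coverage is broad and the neighbouring density is unstreaked.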